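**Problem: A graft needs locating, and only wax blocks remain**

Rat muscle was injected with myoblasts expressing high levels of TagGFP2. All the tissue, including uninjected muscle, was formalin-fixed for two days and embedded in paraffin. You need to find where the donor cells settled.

Look for surviving fluorescence before committing to a two-day immunostain. Abundant TagGFP2 can outlast embedding, while heat retrieval may destroy the remnant. Dewax, rehydrate, mount in aqueous DAPI antifade and image with widefield FITC filters. Seek cell-shaped signal clearly exceeding uninjected muscle at identical settings. Keep an adjacent section to immunostain if the result is faint, blank or uncertain. The limited evidence comes from lung, muscle background may interfere, and labs differ even with strong reporters. Verify your setup by comparing unstained and immunostained neighboring sections of a known graft.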